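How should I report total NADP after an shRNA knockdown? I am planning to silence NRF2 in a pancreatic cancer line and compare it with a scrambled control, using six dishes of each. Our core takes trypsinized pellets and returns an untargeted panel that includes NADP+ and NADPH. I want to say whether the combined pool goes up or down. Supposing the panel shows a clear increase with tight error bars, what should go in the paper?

Hold that increase as provisional until you have measured it again in new cultures. An untargeted panel can show the NADP pool rising when a calibrated assay shows both forms falling, and replicates and matched controls do not prevent this. It rests on one case in lung cancer cells, so your line needs its own check.

Nobody has established why it happens. Trypsinizing before quenching might shift the groups differently, or a general extraction might fail to preserve these labile cofactors. Comparator and normalization differences have not been ruled out. Don't ask the core to rerun its vials, because that cannot undo a harvest or extraction.

Here is what to do.

1. Scan the related metabolites. A drop in nicotinamide riboside alongside your increase is a warning, but a reassuring pattern does not excuse you from the rest.

2. Plate the same knockdown and scrambled groups afresh. Five dishes each is workable. Express both assays relative to cell number.

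3. Rinse the attached cells twice with PBS and quench them on dry ice in acidified acetonitrile:methanol:water (2:2:1), with 15N5-ADP as internal standard.

4. Promptly add 2 M ammonium bicarbonate, 3 volumes for every 22 of extract, to reach pH 8. NADPH breaks down if left in acid.

5. Freeze-thaw and sonicate three times and spin down, holding extracts on ice. Run targeted LC-MS with separate calibration curves for NADP+ and NADPH, and total them.

6. If the answers differ, use [1,2-13C]glucose to assess pentose phosphate pathway NADPH production, which is only indirect evidence about the pool. Spike both groups with each form at extraction to test recovery. Spikes cannot see harvest effects.

If the increase is confirmed, publish it. If it is not, publish the targeted finding and mention the disagreement. Should unequal recovery be able to explain the targeted finding, make no directional claim.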